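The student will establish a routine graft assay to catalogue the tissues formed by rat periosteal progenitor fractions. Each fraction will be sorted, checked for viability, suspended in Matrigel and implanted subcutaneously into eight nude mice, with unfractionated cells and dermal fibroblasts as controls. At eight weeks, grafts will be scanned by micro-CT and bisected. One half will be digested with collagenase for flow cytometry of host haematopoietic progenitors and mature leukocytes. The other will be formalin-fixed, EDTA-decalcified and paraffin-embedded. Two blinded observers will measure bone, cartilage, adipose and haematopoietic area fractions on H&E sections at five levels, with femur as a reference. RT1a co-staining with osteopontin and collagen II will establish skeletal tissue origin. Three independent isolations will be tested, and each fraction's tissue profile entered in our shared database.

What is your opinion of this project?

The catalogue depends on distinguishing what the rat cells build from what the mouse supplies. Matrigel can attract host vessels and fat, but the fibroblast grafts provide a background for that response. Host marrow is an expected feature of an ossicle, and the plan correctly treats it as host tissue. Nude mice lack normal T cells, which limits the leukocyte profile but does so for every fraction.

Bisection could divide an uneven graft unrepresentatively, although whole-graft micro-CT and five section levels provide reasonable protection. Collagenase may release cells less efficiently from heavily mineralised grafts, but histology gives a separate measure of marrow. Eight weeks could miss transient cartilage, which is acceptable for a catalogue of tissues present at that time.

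The adipose score is less secure, because it assumes that a clear, round space on H&E is a fat cell. That seems safe for good reasons. In the reference femur it is nearly always true, fat is expected beside bone and marrow, and eight weeks sounds long enough for a carrier to disappear. Yet the femur never contained Matrigel, and paraffin processing removes the lipid that would prove the identification. Could the carrier leave similar holes?

Logic only raises that possibility. What has been observed experimentally in such grafts is that convincing fat-like vacuoles can be present at eight weeks and contain no adipocytes, probably being pockets of residual gel. This rests on limited evidence, and other ossicles do hold true fat, so each graft needs testing. Otherwise, fractions risk being catalogued with a tissue they never formed.

The project should proceed with vacuole identity checked first. Stain the paraffin sections for perilipin, and freeze a slice of each graft at harvest for Oil Red O, alongside identically processed fat. Score only confirmed adipocytes as adipose tissue, and record spaces negative for both stains as non-adipocytic.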